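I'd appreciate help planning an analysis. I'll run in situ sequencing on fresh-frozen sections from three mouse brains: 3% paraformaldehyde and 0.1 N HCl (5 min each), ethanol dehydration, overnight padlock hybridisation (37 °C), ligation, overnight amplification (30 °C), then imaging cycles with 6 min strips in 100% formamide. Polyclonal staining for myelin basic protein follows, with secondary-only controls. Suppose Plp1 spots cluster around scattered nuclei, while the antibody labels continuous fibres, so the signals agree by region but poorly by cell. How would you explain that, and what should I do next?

Let's draw one oligodendrocyte, with a small cell body and thin processes reaching out to myelin segments on many axons. Plp1 mRNA stays mainly in the cell body, where its membrane protein is made on the endoplasmic reticulum, so we put our spots around the nucleus. Myelin basic protein sits in the sheaths, often tens of micrometres away, so we draw the antibody signal along the fibres. When we add neighbouring cells, their sheaths intermingle, and we can no longer tell which belongs to which nucleus.

Could processing have created the mismatch? Acid, ethanol and repeated formamide strips can extract lipid and alter epitopes in lightly fixed tissue. To explain our picture, though, they would have to erase a strong cell-body signal while sparing the fibres, and mature oligodendrocytes have little MBP in their cell bodies to begin with. Serious damage would more likely give weak or patchy staining. A polyclonal antibody recognises several epitopes, and continuous fibres with a clean secondary-only control suggest that enough survived.

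We might also wonder about registration between imaging rounds. A shift of a few micrometres could misassign some spots, but it couldn't turn perinuclear clusters into long fibres. Aligning the nuclear images takes care of that.

So we're seeing the expected biology: Plp1 RNA locates oligodendrocyte bodies, and MBP locates their myelin. Next we assign Plp1 spots to modestly expanded nuclear masks to identify cells, treat MBP as a separate area or intensity measurement, and compare the two by anatomical region in each mouse. We should find both high in corpus callosum and lower in upper cortex, without strict proportionality. We shouldn't use per-cell MBP overlap to score sequencing accuracy. If we want confirmation cell by cell, we add a cell-body marker such as CC1 or ASPA, checking that it stains after the strips.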